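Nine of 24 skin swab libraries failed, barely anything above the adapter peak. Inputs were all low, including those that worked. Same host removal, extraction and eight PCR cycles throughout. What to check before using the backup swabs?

My best bet is that too little DNA survived host removal for eight PCR cycles to be enough. Skin swabs often yield well under a nanogram, so small differences between uniformly low inputs can decide which libraries work.

I would check these in order:

- Too little template or amplification is likeliest. Run 16S qPCR on leftover extracts from failures, successes and blanks, since Qubit is uninformative near its limit. Failures clearly above the blanks justify another prep with about 12 to 15 cycles, within your kit's guidance. Dilute the adapter as recommended for that input, because dimers compete during PCR.
- Host removal or cleanup may have lost the material. Invisible pellets are easily aspirated, and depletion also destroys DNA from bacteria damaged by freezing. Process spare volunteer swabs, stored the same way, with and without depletion, then compare 16S copies. Check bead ratios and avoid overdrying.
- Inhibition or a handling error is more likely if failures cluster by batch, plate column or participant. Spike a known template into the extracts and compare its qPCR signal against water. A delay calls for an extra cleanup.

The quickest first test is library qPCR on the nine failures, with a couple of successes for comparison. Run the products on a gel or TapeStation, because adapter dimers amplify too. If there is an insert-sized smear, clean the original libraries with 0.8x beads, add four to six cycles and clean again. That may save you from using the backups at all, although extra cycles cannot restore lost complexity.

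If the extracts look like blanks, use the backups only once the revised method works on practice swabs. I would skip depletion, elute in about 20 µL, use a kit rated for picogram inputs and sequence deeper. If that still fails, 16S amplicons are the fallback.

Carry blanks and a diluted mock through any rescue, and repeat a few successful samples so you can see what the protocol change does.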